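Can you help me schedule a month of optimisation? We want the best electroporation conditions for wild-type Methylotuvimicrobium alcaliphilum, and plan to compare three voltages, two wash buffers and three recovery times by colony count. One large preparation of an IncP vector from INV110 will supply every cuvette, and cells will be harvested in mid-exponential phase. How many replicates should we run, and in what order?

Before counting replicates, look at the ingredient that all eighteen conditions share. Plasmid carries the methylation state of the strain that grew it, and if the recipient rejects that state, possibly by cutting unprotected sites, every condition fails together. Replication can't rank a set of zeros.

INV110 supplies DNA with neither Dam nor Dcm marks. That helps in many bacteria, but in this one it can abolish transformation. You could spend the month discarding perfectly good settings.

Give the first few days to remaking the vector in a Dam⁺ Dcm⁺ strain, such as TOP10 or DH10B. Then run a pilot with overnight antibiotic-free recovery and a no-DNA control, confirming colonies by PCR. Once that works, hold the DNA source fixed and compare conditions over about three independent trials, dividing colonies by the micrograms of DNA times the fraction plated.

Leave some time for a second obstacle. The native plasmid may compete with IncP vectors, even those delivered by conjugation. If counts stay low, try a cured recipient, although its benefit for electroporation is only inferred.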